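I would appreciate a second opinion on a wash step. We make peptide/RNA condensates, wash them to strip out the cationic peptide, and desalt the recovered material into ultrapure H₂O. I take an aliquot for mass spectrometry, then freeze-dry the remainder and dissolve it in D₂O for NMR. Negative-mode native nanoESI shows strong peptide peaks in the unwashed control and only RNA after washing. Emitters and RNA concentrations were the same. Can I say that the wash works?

Yes, that is the reasonable reading. An RNA-only spectrum can mislead when the liquid in the emitter contains D₂O, which can hide peptides in negative mode, apparently by loading them with sodium adducts. You withdraw your aliquot before any D₂O is added, so that problem cannot affect these spectra, and a solvent comparison would add nothing. Your control also establishes that the peptide gives good negative ions despite its positive charge in solution.

I would finish with the routine checks.

1. Repeat the wash on independent preparations, processing an unwashed control alongside each and using fresh emitters to avoid carryover.
2. Inspect the expected peptide m/z values, using the charge states seen in the control, and take a positive-mode scan as well.
3. Add decreasing known amounts of peptide to portions of washed material. Record the lowest concentration that reliably gives a signal-to-noise of at least three.

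You can then state that washing lowers the peptide below that concentration. If you also want the starting peptide-to-RNA ratio, obtain it by quantitative NMR, because peptide can mask RNA in your control spectrum.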